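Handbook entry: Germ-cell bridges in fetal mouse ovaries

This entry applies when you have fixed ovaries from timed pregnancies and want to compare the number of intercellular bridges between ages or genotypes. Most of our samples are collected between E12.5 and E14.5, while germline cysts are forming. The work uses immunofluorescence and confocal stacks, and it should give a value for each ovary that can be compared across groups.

1. Stain for RacGAP, TEX14 and a germ-cell marker. Image at z-steps no larger than 0.5 µm, because bridges measure only about 1 µm.
2. Find bridges using RacGAP, and never make TEX14 a requirement. TEX14 accumulates late, so expect it to miss about half at E12.5 but only a tenth at E14.5. Requiring it makes steady connectivity appear almost to double. Keep its channel hidden during this step.
3. Verify in three dimensions that each ring or bar links two germ cells, because midbodies and remnants also contain RacGAP.
4. Now classify TEX14 as absent, partial or complete. Treat partial as positive, because deposition begins in patches.
5. Report bridges per germ cell as abundance and the TEX14-positive fraction as maturity. Determine both for every group, since the expected fractions have little independent confirmation.
6. Recheck the stain if TEX14 bridges often lack RacGAP, because nearly all should have it.
7. For Tex14-null ovaries, or ages near E17.5, use membrane staining or electron microscopy, because cells can stay joined without bridges.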